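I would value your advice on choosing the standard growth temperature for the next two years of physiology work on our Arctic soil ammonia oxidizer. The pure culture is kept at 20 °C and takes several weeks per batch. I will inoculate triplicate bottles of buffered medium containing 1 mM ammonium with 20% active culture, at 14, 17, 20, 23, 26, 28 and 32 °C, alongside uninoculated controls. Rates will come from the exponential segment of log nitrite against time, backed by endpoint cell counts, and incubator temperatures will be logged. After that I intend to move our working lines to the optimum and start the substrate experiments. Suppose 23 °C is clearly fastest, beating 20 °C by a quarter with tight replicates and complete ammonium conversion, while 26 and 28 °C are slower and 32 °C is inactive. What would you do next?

A gain of a quarter is worth having when every batch takes weeks, and I would believe your measurement. The logs guard against a mislabeled temperature, the uninoculated bottles cover abiotic nitrite, and the cell counts help show that oxidation came with growth. Nitrite carried over in the inoculum can affect a logarithmic slope, but every bottle starts with the same amount, so it is unlikely to reverse the ranking.

How much growth has actually happened at 23 °C, though? With a 20% inoculum from a culture grown on the same ammonium supply, the population can increase only about fivefold, or a little over two doublings. Your exponential segment covers even less. Through much of it, a large share of the enzymes, ribosomes and membranes doing the work were made at 20 °C. You have shown that such cells run faster when warmed, while your next two years depend on their descendants rebuilding everything at that temperature indefinitely.

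Those two things can come apart near an organism's upper limit. Warming speeds catalysis immediately, whereas damage that slightly outpaces repair may take several generations to show. Your rates are already falling by 26 °C, so the margin may be narrow. Tight replicates cannot settle this, because all share the same history, and even a slowly declining culture could finish 1 mM ammonium once. If that were happening, your working lines would slow or stall a few transfers after the move. You might attribute the decline to the substrates you were testing, and recovering a healthy culture could take months.

It is quite possible that 23 °C will prove fine, but one short batch cannot make me confident of it. I would keep the working lines at 20 °C for now and carry the triplicates at 20 and 23 °C through three more serial transfers, giving about seven further doublings. If the advantage persists and cell yield holds steady, adopt 23 °C. If either erodes, do the substrate experiments at 20 °C.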